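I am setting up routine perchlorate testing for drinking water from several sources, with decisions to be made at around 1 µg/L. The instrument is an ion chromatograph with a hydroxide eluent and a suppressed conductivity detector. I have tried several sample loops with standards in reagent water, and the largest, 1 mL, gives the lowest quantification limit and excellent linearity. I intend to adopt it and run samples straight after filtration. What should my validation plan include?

Above all, it should test recovery in realistic water at the decision level before you commit to a loop. The volume that looks best with clean standards can be the worst with samples. More sample brings more chloride, sulfate, nitrate and carbonate, whose combined tail deforms the perchlorate peak. At 1 mL, even ordinary tap water can cost you approaching half the signal near 1 µg/L, with precision still looking excellent.

Begin by determining the major anions in each source. Prepare comparable water free of perchlorate, and fortify portions at the decision level and about five times higher. Run them at several volumes and calculate:

Recovery (%) = 100 × fortified-water response ÷ response of an equal reagent-water standard.

Adopt a volume that is sensitive enough and recovers 85–115%. Trace levels suffer most, so success with the higher spike, or with large standard additions, is insufficient. Experience across laboratories is mixed, and this exercise will show whether your system is affected.

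Where recovery falls short, dilute any sample with enough perchlorate to allow it. Pass the others through barium/silver/hydrogen-form cartridges, supplying calcium chloride for the barium resin when sample calcium is low or unknown. Prewash with 15 mL of water, keep the flow at or below 2 mL/min, and send the first 6 mL to waste. Perchlorate must be separated from adjacent peaks with a resolution of 1.3 or better.

Include treated blanks and treated low spikes. Plan on a reporting limit of roughly 1.5 µg/L unless you demonstrate a lower one, and do not assume the cleanup works for wastewater.

Finally, require mass spectrometry or matrix-matched calibration for close calls. For any untreated results, estimate concentration as reading divided by fractional recovery at a comparable composition, volume and level. Flag estimates above the limit as probable exceedances pending confirmation.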